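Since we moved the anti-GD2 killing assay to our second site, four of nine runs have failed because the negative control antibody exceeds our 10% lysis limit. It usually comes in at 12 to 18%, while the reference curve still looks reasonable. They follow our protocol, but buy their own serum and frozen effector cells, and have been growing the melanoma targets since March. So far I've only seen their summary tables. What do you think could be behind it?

My first suspect is antibody-independent killing by their frozen effectors, driven by donor or thaw handling. Next come leaky or NK-sensitive targets after prolonged culture, possibly with mycoplasma, then serum that is toxic, stimulatory or not heat-inactivated.

Ask for raw well data, calculations and lot records for all nine runs. High lysis with effectors but no antibody suggests natural killing, especially if failures track with donor. High target-only release suggests targets or serum. If only control antibody wells rise, replace that stock and check for reference carryover. If that control is a deglycosylated anti-GD2, it may retain enough Fc activity to trigger sensitive primary effectors, so titrate it with and without CD16 blockade.

Have them test for mycoplasma and thaw early-passage targets now, then swap in your effectors, targets and serum individually on one plate. Prequalify lots of whichever is responsible and cap passage number. If that fails, watch a run before reconsidering the limit.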